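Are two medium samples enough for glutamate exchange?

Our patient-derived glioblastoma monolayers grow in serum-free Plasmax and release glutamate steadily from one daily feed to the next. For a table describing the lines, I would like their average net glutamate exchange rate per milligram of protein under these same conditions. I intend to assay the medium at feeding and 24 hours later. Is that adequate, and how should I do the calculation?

Yes, that design suits your cultures.

Two samples mislead when cells use up the glutamate before the second one is taken. Some patient-derived glioblastoma monolayers empty serum-free Plasmax of its roughly 100 µM in around three hours, so dividing by 24 counts many hours in which there was nothing left to take. Reports vary from lab to lab, and anyone whose cells consume glutamate should check how long it lasts. Yours release it steadily throughout the interval. Nothing is exhausted, and the difference between the two samples gives the average you want.

1. Prepare replicate wells for each line at the usual density. Give a few more wells the same coating and medium but no cells, to capture evaporation and any glutamate formed in the medium itself.
2. Feed with a measured volume, note the time and save some starting medium.
3. Collect from both kinds of well the next day, noting the time again. Spin out floating cells and freeze the supernatants.
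4. Rinse and lyse the monolayers, then measure their protein. If they grow appreciably in a day, also lyse parallel wells at the start and use the average protein over the interval.
5. Assay all the medium samples together, diluting any that exceed the top standard.
6. Subtract the starting concentration from the final concentration for each culture. Then subtract the corresponding change in the wells without cells.
7. Multiply that corrected rise in µM by the volume in mL, and divide by the elapsed hours and by protein in mg. The answer is in nmol per hour per mg.

Repeat this with independent platings so that your error bars reflect variation between cultures. The figure is the balance of export and import, so head the column "average net glutamate release over 24 hours" and go ahead with your two samples.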